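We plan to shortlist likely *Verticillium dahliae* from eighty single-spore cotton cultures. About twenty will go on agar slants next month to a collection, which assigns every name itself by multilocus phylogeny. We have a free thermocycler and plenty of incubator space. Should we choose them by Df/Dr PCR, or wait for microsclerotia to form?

Mixed DNA would be the usual concern, but your cultures each come from one spore.

Selecting by a single marker can also bring along other species that share it. Df/Dr does this with *Gibellulopsis nigrescens*, a cotton-dwelling lookalike that can give the same 490 bp band. For that to produce a misidentification, however, the band must have the last word on the name.

In your plan it only decides which slants get posted. The collection identifies each independently, so a stray would receive its own correct name. Screening is a proper use of these primers.

Go with the PCR. Waiting is slower, and would miss genuine isolates that have stopped forming microsclerotia. Run your ordinary positive and water controls, and send twenty of the positives.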